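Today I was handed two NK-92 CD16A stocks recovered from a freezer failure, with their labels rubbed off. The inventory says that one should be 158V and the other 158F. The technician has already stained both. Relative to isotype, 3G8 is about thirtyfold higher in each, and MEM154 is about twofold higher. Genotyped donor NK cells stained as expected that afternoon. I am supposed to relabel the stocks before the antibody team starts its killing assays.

My first thought is that someone froze the F line twice. But would a V transfectant look any different? It might not. V-expressing NK-92 can be plainly 3G8-positive and weak with MEM154. CD16 staining on transfectants can be ten to a hundred times lower than on primary NK cells, so low density is the probable cause, although that has not been directly shown. The donors therefore cannot vouch for sensitivity on these stocks. Here is what I need to do.

1. I will record each stain as geometric mean fluorescence divided by that of its isotype, without applying a cutoff. The 3G8 result establishes expression, but only approximates density because it binds V somewhat better.
2. I will give the stocks separate identifiers and mark both "CD16A-positive by 3G8; residue 158 undetermined."
3. I will extract RNA from both and from parental NK-92, which retains endogenous FCGR3A. Each gets a cDNA reaction and a control without reverse transcriptase.
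4. I will amplify and sequence across residues 48 and 158, remembering that 158 is 176 in the precursor. This decides the labels. Plasmid records cannot tell me which tube is which.
5. If either looks mixed or proves to have been co-transfected, I will deep sequence it, since the proportions may be unequal.
6. If the team wants a staining check, I will run sequence-verified V and F NK-92 transfectants alongside, matched for culture conditions and approximate 3G8 signal. I will use MEM154, or its ratio to 3G8, only if those controls separate reproducibly.

Could anything quicker settle it? Overnight IL-2 withdrawal can raise 3G8 staining up to about twofold without rescuing MEM154. Killing of CD20-positive targets can look alike at saturating antibody, and F's disadvantage at lower doses depends on the target. I will skip both. If one stock sequences as V, I will label it V despite the dim stain.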